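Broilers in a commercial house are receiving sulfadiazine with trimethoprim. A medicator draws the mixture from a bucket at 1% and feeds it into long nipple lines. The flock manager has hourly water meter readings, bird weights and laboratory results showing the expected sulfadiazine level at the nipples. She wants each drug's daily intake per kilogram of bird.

Follow one ingredient from bucket to beak. With nominal stock concentration S and pump fraction f, its target is fS. Only a fraction R arrives, so the birds drink water containing C = fSR.

For two ingredients, f cancels:

C₁/C₂ = (S₁/S₂) × (R₁/R₂).

The label supplies S₁/S₂, so it predicts the drinking ratio only when the recoveries are equal. Each compound dissolves and deposits in its own way, however, and measuring sulfadiazine leaves trimethoprim's R unknown. Trimethoprim can fall more than tenfold short beside a well-delivered sulfonamide, even when fresh stock made with organic diluent looks uniform. Evidence across products and plumbing is limited, and this house may lose much less.

Both concentrations must therefore be measured. Sample the bucket and several nipples before renewal and around 1, 4, 8 and 12 hours afterwards. For each drug, calculate R = C/(fS) and daily dose = Σ(C × W), where C is in mg/L and W is interval water intake in L/kg. Until then, report trimethoprim intake as "not determined".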